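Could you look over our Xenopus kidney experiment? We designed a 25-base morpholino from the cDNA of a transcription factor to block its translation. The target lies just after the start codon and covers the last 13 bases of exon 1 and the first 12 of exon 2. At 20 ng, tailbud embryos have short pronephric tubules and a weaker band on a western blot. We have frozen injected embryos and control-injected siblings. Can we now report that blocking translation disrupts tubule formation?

About 12 consecutive bases pairing beside a splice site can suffice to cause intron retention, so your split target may act on pre-mRNA. The evidence is thin, and your blot cannot tell. Run RT-PCR across exons 1 and 2 on DNase-treated RNA from the 20 ng embryos and siblings, including reactions without reverse transcriptase. Look for an enriched product longer by the intron's length, and sequence it. Add an intronic primer if the intron is long. If a replacement morpholino binds within an internal exon, even at the start codon, check for skipping too.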